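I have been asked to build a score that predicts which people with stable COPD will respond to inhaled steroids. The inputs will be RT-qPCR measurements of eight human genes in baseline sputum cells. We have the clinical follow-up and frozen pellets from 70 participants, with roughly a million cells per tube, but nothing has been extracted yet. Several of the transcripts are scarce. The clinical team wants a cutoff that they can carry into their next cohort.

I must first break the sputum bacteria, before the lysate reaches any DNA removal column. They probably withstand lysis buffer alone, leaving DNA in the eluate that inflates absorbance. I would then underload RNA unevenly, and a scarce transcript could drop out because of someone's bacterial load. My cutoff would inherit that error, and repeated DNase treatment would push Ct values higher still.

I will give each pellet 350–600 µL of RLT Plus and 5 minutes of vortexing with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant goes through the RNeasy Plus gDNA eliminator, and I will purify the flow-through without DNase.

The evidence for this is slim, so I will first split spare material and extract with and without beads. Universal bacterial PCR on RNA that has not been reverse transcribed should be blank with beads, as should my polymerase without template. Only then will I extract the cohort and fit the score. The next cohort must use the same extraction.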